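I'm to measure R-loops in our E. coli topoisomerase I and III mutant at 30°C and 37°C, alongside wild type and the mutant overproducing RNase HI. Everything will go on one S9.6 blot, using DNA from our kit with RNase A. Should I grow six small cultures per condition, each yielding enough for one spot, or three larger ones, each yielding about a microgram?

Variation between membranes would be the obvious objection, but there will be only one.

What bothers me more is converting a whole response into the amount of a single thing. Any other route to that response gets added in, however often I repeat it. Sludge tests do this when they call all lost dissolved carbon biodegradation, though some has probably just stuck to the solids. It takes a more selective measurement on the same bottle to find out.

For me, the other route is S9.6 binding double-stranded RNA that the kit's RNase A has missed. Six single spots would give me a precise overestimate, and I might report a temperature effect on hybrids that belonged to RNA.

I can't lean on the overproducer. This RNA can give its strongest signal in the mutant and a weaker one with extra RNase HI, exactly as hybrids would. So I want the three larger cultures, which leave enough to split. Each will supply two 300 ng aliquots, both getting 2 units of RNase III and one also getting RNase H, for three hours at 37°C. I'll extract with phenol/chloroform, precipitate, and spot half of each. My hybrid value will be the RNase III spot minus its own double digest.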